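Dear student,

L-glucose is meant to show how much of a worm's response to sugar is merely osmotic. Yet this unmetabolised mirror image can provoke a glucose response itself, where the unrelated solute sorbitol does nothing. Subtract it, and a real effect shrinks.

Similarly, control mice in optogenetics receive light but lack the light-sensitive protein. Light during the delay and test can abolish their preference for a new maze arm, possibly by distraction, leaving no deficit to detect. Both controls have already moved the way the treatment should.

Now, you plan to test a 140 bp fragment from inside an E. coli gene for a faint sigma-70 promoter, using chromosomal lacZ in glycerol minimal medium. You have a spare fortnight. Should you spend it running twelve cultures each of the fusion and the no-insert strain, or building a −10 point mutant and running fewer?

Like those controls, the no-insert strain produces some of the response you seek. It can read about 5 Miller units where an inserted fragment's background is about 2, perhaps because insertion interrupts stray transcription. A promoter adding 3 would vanish, and twelve cultures would only make the tie more persuasive.

Build the mutant. Change the −11 adenine to thymine in each candidate element, leave the junctions alone, and assay all three strains together. Activity is the intact mean minus the fully inactivated mean. Until you have that difference, call a reading near the no-insert value unresolved.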